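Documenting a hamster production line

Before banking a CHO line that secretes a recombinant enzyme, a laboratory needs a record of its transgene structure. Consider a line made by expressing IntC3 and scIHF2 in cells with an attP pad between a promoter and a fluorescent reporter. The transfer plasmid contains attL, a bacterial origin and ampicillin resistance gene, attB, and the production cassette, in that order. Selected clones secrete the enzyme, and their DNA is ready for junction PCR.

The telling detail is that the plasmid carries attL as well as attB. In human cells, IntC3 favors attL as the partner for genomic attP and integrates such plasmids whole. It is therefore unsafe to assume that the two donor sites have removed the bacterial DNA between them.

Draft the record by opening the plasmid at attL: pad promoter, attP, bacterial backbone, unused attB, production cassette, attL, reporter. Test the promoter–backbone and cassette–reporter boundaries. The second alone proves little about the backbone, because a backbone-free insert gives it too.

Evidence from one human locus may not transfer to hamster cells, so map and assay the other outcomes as well. Whole-plasmid attB entry gives promoter–cassette and backbone–reporter bands. A backbone-free circle gives promoter–cassette and cassette–reporter bands.

Before banking, subclone, sequence both ends, check the interior by PCR, and determine copy number on a Southern fragment reaching the neighboring chromosome sequence. If the ampicillin gene must be absent, plan a separate Flp or Cre excision and verify it.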